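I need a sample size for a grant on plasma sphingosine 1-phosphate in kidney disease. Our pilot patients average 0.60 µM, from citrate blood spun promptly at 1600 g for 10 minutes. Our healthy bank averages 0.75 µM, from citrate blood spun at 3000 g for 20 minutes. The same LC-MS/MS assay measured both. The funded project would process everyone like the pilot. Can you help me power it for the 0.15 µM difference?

S1P in citrate plasma can fall and then rise as centrifugation intensifies. Moderate spins can strip out the large platelet contribution, whereas 20 minutes at 2000 g or above can add a little back, possibly from deformed red cells. Your bank may therefore exaggerate the gap, even though its harder spin would seem to make the comparison conservative.

Settle the healthy mean before calculating recruitment.

1. Reproduce both procedures on fresh blood and count residual platelets, as removal varies inexplicably among laboratories. Expect the pilot procedure to read lower only if counts show good clearance. If it leaves many, re-spin future separated plasma at 15,000 g for 10 minutes before freezing, and re-estimate the patient mean that way too.
2. Check that bank and pilot values received the same correction for the roughly 10% citrate dilution.
3. With clearance confirmed, draft your budget using a guessed multiplier of 0.9. The healthy mean becomes 0.675 µM and the gap 0.075 µM. Halving the gap quadruples the required sample.
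4. Measure the real multiplier, since the rise has not appeared consistently across laboratories. Run each healthy donor's blood through both procedures and compute F = exp(mean(ln(pilot procedure/bank procedure))) with a confidence interval. Check patients separately if their blood counts are abnormal.
5. If possible, correlate S1P with apolipoprotein M. Expect a Spearman coefficient around 0.6 in healthy platelet-poor plasma. Kidney patients may give around 0.2 without contamination, and this check will not expose the hard-spin shift.
6. Set the difference to D = 0.75 × F − 0.60. For 80% power at a two-sided 5% level, you need approximately 16 × SD²/D² people per group, where SD is the between-person standard deviation.

Repeat the last step across the confidence interval for F before committing to a number.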